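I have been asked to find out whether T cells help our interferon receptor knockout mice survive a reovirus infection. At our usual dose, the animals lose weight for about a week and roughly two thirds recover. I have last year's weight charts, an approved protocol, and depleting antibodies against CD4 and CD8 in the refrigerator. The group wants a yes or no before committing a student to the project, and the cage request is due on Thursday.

Mice missing both subsets can survive significantly better than mice missing either one, since a partial response may be worse than none. Unchanged survival after combined depletion therefore cannot give me a no. I will request four concurrent groups: isotype, anti-CD4, anti-CD8, and both, sized for the single depletions. Before dismissing T cells, I will also follow daily weights through recovery and measure tissue virus at about three weeks. This reversal is known from one immunodeficient model and is absent in several others, so I must compare all four groups to learn how ours behaves.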